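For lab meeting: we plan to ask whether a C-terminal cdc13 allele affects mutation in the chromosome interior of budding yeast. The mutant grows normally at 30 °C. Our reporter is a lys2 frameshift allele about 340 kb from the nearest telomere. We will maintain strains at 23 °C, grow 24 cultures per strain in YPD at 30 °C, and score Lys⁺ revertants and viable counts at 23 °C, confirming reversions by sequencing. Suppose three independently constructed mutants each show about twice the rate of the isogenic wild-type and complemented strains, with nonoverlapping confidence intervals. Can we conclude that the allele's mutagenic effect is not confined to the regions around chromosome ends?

We start with the cells growing at 30 °C, where a partly defective Cdc13 could expose chromosome ends without visibly slowing growth. Resection would then leave mutable single-stranded DNA, but even with severe uncapping those tracts typically extend for tens of kilobases. Our reporter is 340 kb in, well outside that neighbourhood. A rare long tract or a repair event starting at a telomere might reach it, but the resulting mutation would still lie in the interior. Moving the reporter next to an end and then reverting it would take two rare events, which makes that a poor explanation for half of all reversions in a healthy strain.

Next, the revertants multiply in YPD. An early event can produce a jackpot, but fluctuation analysis of 24 cultures accounts for that, and we have separated confidence intervals in three independent mutants. Those independent constructions, together with the return to the wild-type rate on complementation, also dispose of a stray mutator picked up during transformation.

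Then we plate, and could lose cells from the denominator or gain colonies in the numerator. Both counts are made at 23 °C, so a general difference in plating efficiency should largely cancel, and normal growth at 30 °C leaves little room for enough hidden death and extra divisions to double the apparent rate. Some reversions might arise on the selective plates, but an allele-dependent excess there would still be mutation at the same interior site. Finally, the colonies go to sequencing, which shows that they carry frame-restoring changes in lys2 and excludes suppressors elsewhere, including any near a telomere.

We have not learned whether Cdc13 acts at the reporter itself, since telomere damage could raise mutation indirectly, for example through altered dNTP pools. Our claim does not need direct action, though, or a uniform increase across the genome. One interior locus is enough, so we run little risk in concluding that the mutagenic effect is not confined to the regions around chromosome ends, and we can go ahead as planned.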